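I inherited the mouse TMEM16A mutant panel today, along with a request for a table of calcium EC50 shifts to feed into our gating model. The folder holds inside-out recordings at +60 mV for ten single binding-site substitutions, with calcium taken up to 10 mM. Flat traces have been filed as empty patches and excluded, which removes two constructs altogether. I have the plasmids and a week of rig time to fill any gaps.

Before fitting, I need to know whether those patches were really empty. If they held channels, excluding them removes the largest shifts from the model.

Strontium is tempting because it works so well on wildtype, but that predicts nothing reliable about mutants, and it shares calcium's dependence on oxygen ligands. I want whichever activator loses least to these substitutions. That points to cadmium. Despite being about a thousandth as potent as calcium normally, it can open mutants that stay closed in 10 mM calcium or strontium. I won't have to clone in cysteines.

I'll pilot 10 µM to 10 mM CdCl₂ on wildtype and the two excluded constructs, using 140 mM NaCl and 10 mM HEPES at pH 7.2, with no EGTA. Each new calcium series will then close with 10 mM cadmium and a wash. Untransfected patches will get identical treatment.

Where only cadmium works, I'll enter "channels present, no calcium response through 10 mM" and give no fitted EC50. Where both fail, I'll enter "undetermined," since rundown could explain it. I also won't use the cadmium amplitude as Imax, because it might be unsaturated.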